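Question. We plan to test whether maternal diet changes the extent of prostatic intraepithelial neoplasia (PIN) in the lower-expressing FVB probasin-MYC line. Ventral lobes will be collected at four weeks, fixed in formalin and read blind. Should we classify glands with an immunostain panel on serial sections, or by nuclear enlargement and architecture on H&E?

Model answer. Judging by appearance is risky when the conclusion concerns something further along than what is seen. Cold-stored lung slices, for example, can look alive by staining yet recover little metabolism. The error needs a gap between the visible sign and the outcome claimed.

That gap opens in older MYC mice. Cribriform lesions lose smooth muscle before basal cells, and the microinvasion arising from them is less atypical than PIN. Unequivocal invasion then requires infiltration plus complete loss of keratin 5 or p63.

These mice, however, will be four weeks old. PIN is expected by then, whereas cribriform lesions begin around eight weeks and microinvasion around a year. PIN is also the outcome sought, and is defined by its appearance. Choose H&E, and count glands whose columnar cells show enlarged nuclei and nucleoli while retaining polarity and open lumens.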